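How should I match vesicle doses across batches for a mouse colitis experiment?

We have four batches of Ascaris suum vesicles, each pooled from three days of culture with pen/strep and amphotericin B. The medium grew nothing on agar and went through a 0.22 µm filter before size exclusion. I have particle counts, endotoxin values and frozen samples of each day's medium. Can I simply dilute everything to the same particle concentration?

Best answer: Matching by particle count is customary, but it assumes that the batches contain the same kinds of particles, and you have not excluded mycoplasma. It can arrive with gut worms and outlast washing and all three of your drugs. It seldom grows on ordinary agar, has no lipopolysaccharide to register as endotoxin, and can slip through your filter into the vesicle fractions. Equal counts could then deliver unequal vesicle doses, plus bacterial TLR2 stimulation that confounds your colitis scores. The size of that error is unknown, so you cannot subtract it.

Run mycoplasma PCR on the frozen samples, and label the batches "status unknown" meanwhile. Replace any batch that includes a positive day.

For new cultures, keep your current drugs and add ciprofloxacin, using 10 µg/mL for washing and 5 µg/mL in the medium, renewed daily. Test every harvest for mycoplasma, plate it too, and combine only double negatives. This recipe comes from a single laboratory, so check vesicle activity with and without ciprofloxacin. Then match your doses by particle count.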